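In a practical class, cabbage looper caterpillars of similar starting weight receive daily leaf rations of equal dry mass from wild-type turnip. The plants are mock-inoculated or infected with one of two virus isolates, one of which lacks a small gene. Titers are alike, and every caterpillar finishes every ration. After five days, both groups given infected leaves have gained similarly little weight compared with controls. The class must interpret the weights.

1. Could similar growth be concealing food avoidance in one group?

That worry arises when insects control their own intake, especially if a host mutation used to equalize titers might switch deterrence to toxicity. Feeding records and recovery on healthy plants are then needed to identify the mechanism. Here the plants are wild type and equal rations were fully eaten, so neither an altered host nor reduced intake is involved.

2. How should the weights be analyzed?

The usual comparison is sufficient. Compute (ln final weight − ln initial weight)/5 for each caterpillar, average those fed from the same plant, and compare treatments by analysis of variance. Report confidence intervals for each isolate against mock and for the difference between isolates.

3. What may the class conclude?

If both reductions are clear, infected leaves support less growth per amount eaten, and the missing gene is not required for a reduction. The weights do not show whether those leaves are less nourishing or contain something harmful, so the class should not claim a toxin.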